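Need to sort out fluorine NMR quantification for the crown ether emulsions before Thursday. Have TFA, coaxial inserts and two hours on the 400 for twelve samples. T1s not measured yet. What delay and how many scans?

Plan on a 20 s delay, a calibrated 90° pulse and 16 scans. That is about six minutes per sample, or 96 minutes for twelve with brisk changes, leaving roughly 20 minutes for setup and a quick inversion recovery.

Measure T1 on the first sample with the insert in place. Assuming perfluoro-15-crown-5, expect around 1 s, with aqueous TFA slower at roughly 2 to 4 s. Divide the null time by 0.69 to estimate T1, then make delay plus acquisition time at least five times the longer value. Aim for signal-to-noise above 150 on both peaks. Emulsion stocks should manage that in eight scans, so cut scans before shortening the delay.

TFA is near -76 ppm and the crown ether near -92 ppm. Centre the transmitter at -84 ppm to excite them equally, with a window of about 50 ppm, 1 to 2 s acquisition and no proton decoupling. Set the gain on the strongest sample, and correct phase and baseline before integrating.

Beforehand, fill the insert with accurately prepared TFA in D2O for the lock. About 100 mM is a reasonable start, with emulsions diluted to give peaks within roughly tenfold of it. Use the same insert throughout, wiping it clean between tubes, and mix each sample just before loading because the droplets settle.

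Allow one extra run to calibrate that insert, since the two compartments have different volumes in the coil. With a known crown ether standard outside, each concentration is the standard's concentration multiplied by the sample's crown/TFA integral ratio, divided by the standard's ratio, then corrected for dilution.

If you have no such standard, skip the inserts and add a known amount of neutralised TFA and 10% D2O directly to each aliquot. Moles of crown ether then equal moles of TFA times the crown/TFA integral ratio times 3/20.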